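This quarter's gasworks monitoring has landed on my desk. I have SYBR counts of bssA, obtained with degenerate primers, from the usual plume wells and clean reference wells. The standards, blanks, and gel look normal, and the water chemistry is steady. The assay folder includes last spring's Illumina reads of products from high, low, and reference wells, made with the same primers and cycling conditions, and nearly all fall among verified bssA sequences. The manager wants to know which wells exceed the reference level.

Do I have reason to doubt what the dye counted? I would if these primers were untested in this water. Degenerate primers can pick up unrelated genes from a mixed community, and SYBR would count them even though the band and a Sanger read looked right. In that case I would regard the numbers as potentially inflated until I had deep-sequenced the products and compared them with clean wells.

Last spring's reads already answer that question. They cover the same site, primers, and conditions across the range of counts, and they show that the product is overwhelmingly the intended gene. Nothing this quarter suggests a change, so I see no reason to sequence again.

I will convert Cq values with the standard curve, scale for extract volume and litres filtered, and report bssA copies per litre. Then I will mark the wells that clearly exceed this quarter's reference values, allowing for replicate variation. My report will cite the existing validation and describe those wells as having greater genetic potential for degradation.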